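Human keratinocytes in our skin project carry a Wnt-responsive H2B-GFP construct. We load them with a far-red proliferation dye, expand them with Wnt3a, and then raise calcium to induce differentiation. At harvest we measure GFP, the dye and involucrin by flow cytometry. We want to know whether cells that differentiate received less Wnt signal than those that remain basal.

1. Validate the construct before reading GFP as history. With one mouse Notch histone reporter, differentiating B cells are more often dim at equal division number, and some founders start dim despite high target expression. That evidence is correlative and may not extend to keratinocytes.
2. Examine GFP before raising calcium. If there are two peaks, separate them at the valley, since an average would hide dim founders.
3. Compare GFP-low percentages across involucrin bins within one dye peak. A trend here cannot be attributed to division count.
4. Measure AXIN2 in live-sorted bright and dim cells. High expression in dim cells argues against calling them unsignaled, although it does not prove current signaling.
5. Sort bright and dim founders and differentiate them separately, without added Wnt3a. Compare background-subtracted GFP with F0/2^n, where F0 is the value at sorting and n counts subsequent divisions. A shortfall suggests extra loss, and an excess suggests new synthesis. Exclude generations predicted to fall into background.
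6. If shortfalls track involucrin, do not infer weaker past signaling from dimness.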